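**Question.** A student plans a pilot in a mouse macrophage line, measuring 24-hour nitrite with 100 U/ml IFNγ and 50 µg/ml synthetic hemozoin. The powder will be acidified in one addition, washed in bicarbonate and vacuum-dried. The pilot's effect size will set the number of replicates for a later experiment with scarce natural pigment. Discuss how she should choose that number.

**Model answer.** The calculation borrows an effect size from a substitute particle. Potency per unit mass can depend on particle dimensions and coating, so it need not transfer between preparations of one compound.

Her abrupt acidification favours nanocrystals, which raise nitrite to about three times the IFNγ control, probably through their greater surface. Parasite-sized crystals give about twice the control. Her increment would therefore be doubled, suggesting, at equal variance, roughly a quarter of the replicates that the larger crystals need.

She cannot simply quadruple the number, because the exaggeration is relative to synthetic crystals only. Lipid-bearing natural pigment can be stronger than acid-precipitated hemozoin. She should acidify dropwise over 20 minutes with stirring, anneal unstirred at 70°C for 18 hours, and verify 0.8–1.0 µm crystals by electron microscopy. She should then pilot that batch beside a little natural pigment at equal heme doses, and calculate replicates from the natural pigment's effect and variance.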